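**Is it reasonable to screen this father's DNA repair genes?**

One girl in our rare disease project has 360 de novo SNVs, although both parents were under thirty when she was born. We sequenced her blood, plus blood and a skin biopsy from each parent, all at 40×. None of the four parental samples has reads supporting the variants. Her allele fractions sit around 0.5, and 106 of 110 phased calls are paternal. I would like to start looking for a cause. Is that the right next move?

Normally you would read this as paternal germline hypermutation, a reading that fails when a deletion in a parent's blood cells conceals inherited alleles. Those alleles would still be heterozygous in skin, though, and your parental biopsies lack them, so go ahead.

Your paternal share of 96% is well above the usual 77%, and the allele fractions fit germline origin. Screen the father for damaging variants in both copies of a repair gene, examine the mutational signatures, and ask about chemotherapy before her conception.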